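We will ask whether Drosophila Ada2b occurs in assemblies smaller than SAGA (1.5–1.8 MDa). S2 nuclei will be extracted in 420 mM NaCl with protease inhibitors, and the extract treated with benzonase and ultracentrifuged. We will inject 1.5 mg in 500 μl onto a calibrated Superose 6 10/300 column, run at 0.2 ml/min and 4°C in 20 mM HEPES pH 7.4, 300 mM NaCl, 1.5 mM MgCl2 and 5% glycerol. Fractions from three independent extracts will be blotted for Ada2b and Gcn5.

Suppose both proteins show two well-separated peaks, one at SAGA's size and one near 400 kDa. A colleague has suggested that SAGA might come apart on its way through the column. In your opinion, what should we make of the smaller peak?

I start with what the column does to SAGA: it dilutes it and holds it in 300 mM salt for an hour or two. That could loosen a module, but material shed during the run would elute between the parent and fragment positions, giving a bridge or tail. Two well-separated peaks would require breakup almost entirely at the outset, yet the cold, neutral, glycerol-containing buffer is milder than the extraction, and Superose is fairly inert. I find that unlikely.

Could something earlier have done it? The 420 mM NaCl is the harshest step, but it is a standard condition from which SAGA is recovered intact. Benzonase removes nucleic acid bridges, whereas SAGA is held together by protein contacts. Proteolysis is limited by the inhibitors, and full-length bands on the blots would further argue against it.

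I would read the smaller peak as a distinct Ada2b-containing assembly already present in the extract, probably an ADA-like Gcn5 acetyltransferase module, with an apparent size of 400 kDa. Co-immunoprecipitation from those fractions would confirm that the two proteins are associated, although their existence as a separate complex in living cells remains an inference. Reinjecting the SAGA peak would answer the colleague directly, and I expect it to stay large.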